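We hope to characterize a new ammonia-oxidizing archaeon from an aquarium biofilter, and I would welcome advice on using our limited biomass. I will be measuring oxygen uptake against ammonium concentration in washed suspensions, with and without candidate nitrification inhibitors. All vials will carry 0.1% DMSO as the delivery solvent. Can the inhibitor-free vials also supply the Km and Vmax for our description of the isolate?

Reserve some biomass for vials with no DMSO. In washed cells of the bacteria Nitrosomonas europaea and Nitrosospira multiformis, your concentration cuts both apparent constants by about a third, yet the curves look entirely normal. Even there, results depend on the lab, and it is not established whether archaea are affected. You need a direct test on your isolate.

Specify how far each published constant could be off without mattering. Then split independent harvests, add solvent to one portion of each, and collect paired ammonium curves under matching pH and temperature. Spend enough cells on high concentrations to define the plateau, since a joint fall in Km and Vmax is nearly invisible at the low end.

Estimate the change in each constant separately, with its confidence interval. Treat the DMSO vials as representative only when both intervals fall inside your specification.

Continue to assess inhibitors against the DMSO-only vials. If either constant fails, or scarce biomass leaves the comparison inconclusive, put the solvent-free estimates in the isolate's description.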